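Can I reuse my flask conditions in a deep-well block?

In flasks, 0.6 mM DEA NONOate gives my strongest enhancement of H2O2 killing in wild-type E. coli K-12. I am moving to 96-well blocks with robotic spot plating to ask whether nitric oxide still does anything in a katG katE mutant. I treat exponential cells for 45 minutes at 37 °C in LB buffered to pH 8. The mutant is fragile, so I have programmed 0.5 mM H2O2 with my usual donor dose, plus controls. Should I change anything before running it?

Best answer: Lower the donor too, starting at about 0.06 mM with your 0.5 mM H2O2. Keeping 0.6 mM will probably give a false negative.

Nitric oxide (NO) blocks respiration, which promotes iron reduction and Fenton damage, and that effect is complete at about 0.03 mM donor. Nearly complete catalase inhibition takes around 0.6 mM, which explains your wild-type optimum. But NO also protects against peroxide, possibly by binding iron. Your mutant has no catalase to inhibit, so the extra donor adds protection that can cancel the sensitization you are looking for.

I would set up the block this way.

1. If possible, find the lowest donor dose that stops oxygen consumption at your fill volume and with your seal. NO exposure depends on pH and gas loss, so flask doses may not transfer. Cover that dose to about fivefold higher.
2. As a starting layout, cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2. Alone, 0.5 mM H2O2 should be roughly bacteriostatic.
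3. Convert colony counts to surviving fractions, S, and calculate I = log10[S(both) / (S(donor) × S(H2O2))] for every pair. Negative values mean sensitization, and positive values mean protection.
4. Plot I against donor dose without forcing a monotonic fit. At 0.5 mM H2O2, expect sensitization at 0.06–0.15 mM and little or none at 0.6 mM. Where peroxide is strongly lethal, high donor may improve survival.
5. Check the pathway in the catalase mutant. Deleting fre should nearly abolish low-dose sensitization. Deleting both ndh and nuo should make cells hypersensitive to peroxide alone, with low and high donor both protecting.

Conclude that no detectable target remains only if the entire grid lacks sensitization. These doses come from one strain background and medium, at peroxide levels well above physiological estimates, and the protective mechanism is unproven.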